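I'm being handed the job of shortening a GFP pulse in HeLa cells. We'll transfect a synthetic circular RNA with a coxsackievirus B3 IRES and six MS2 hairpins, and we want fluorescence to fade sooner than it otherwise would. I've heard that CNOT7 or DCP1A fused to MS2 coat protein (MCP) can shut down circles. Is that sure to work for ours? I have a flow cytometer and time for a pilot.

No, it isn't sure, because strong repression hasn't been established with this IRES or payload. They are still my first candidates. In cultured human cells, either tethered protein cuts luciferase from a synthetic circle using the encephalomyocarditis virus IRES by over 90%. If I dismissed them because my RNA has no cap or tail, I could be throwing away my best options. I'll decide from activity on our circle.

1. I'll make GFP circles with and without hairpins, plus a hairpin-free mCherry reference, using permuted group I introns.
2. I'll heat 20 µg of each in 86 µl water at 65 °C for 3 minutes and chill it. Digestion takes 20 U RNase R for 15 minutes at 37 °C, followed by 10 U more for 15 minutes. Then I'll purify.
3. I'll prepare CNOT7, DCP1A, YTHDF2 and Flag fusions as capped, tailed mRNAs containing 5-methylcytidine and pseudouridine. Flag-MCP will be my baseline, since even catalytically inactive CNOT7 represses.
4. I'll seed 20,000 cells per well in a 96-well plate and, 24 hours later, transfect 100 ng of effector, target and reference at 6:1:1.
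5. At 48 hours, I'll divide GFP/mCherry by the mean Flag-MCP ratio for the same target. If raw hairpin-free fluorescence falls too, I'll lower the dose and check toxicity. If nothing represses, I'll look at fusion expression and hairpin placement.
6. I'll take the strongest hairpin-dependent repressor into a time course, adding its mRNA after GFP expression has begun and giving control wells Flag-MCP at the same time. GFP already made will linger, so I'll sample for several days and use a destabilized version if needed.

I'll adopt the fusion and timing that preserve a usable peak and bring fluorescence down soonest relative to Flag-MCP.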